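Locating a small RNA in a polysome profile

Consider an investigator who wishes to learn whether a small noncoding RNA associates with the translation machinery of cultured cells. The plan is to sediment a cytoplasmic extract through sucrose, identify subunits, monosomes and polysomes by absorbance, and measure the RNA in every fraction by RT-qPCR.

An RNA that accompanies ribosomes in this native preparation needs no other gradient conditions. A single light peak, however, can conceal a real association. In cultured human cells, such an RNA can move progressively into subunit and polysome fractions as formaldehyde is raised to 2%, considerably beyond conventional fixation. The useful dose for any new RNA must be found by experiment.

Fix cells for 10 minutes at room temperature with 0, 0.5, 1 and 2% formaldehyde, add glycine to 100 mM, wash, and sonicate in detergent. At each dose, measure lysis yield and retention, defined as the signal at 40S or heavier divided by the total. Follow an unrelated, comparably abundant cytoplasmic small RNA as well.

When only the target shifts, adopt the lowest dose that brings retention close to its maximum while the cells still lyse well, and tolerate the broader peaks. Parallel shifts suggest trapped bystanders and call for less formaldehyde. Two RNAs that remain light support no claim of association.

Describe a selective shift as comigration. Then confirm association without fixative, for example by blotting for ribosomal proteins in pulldowns of aptamer-tagged RNA and of the aptamer alone.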